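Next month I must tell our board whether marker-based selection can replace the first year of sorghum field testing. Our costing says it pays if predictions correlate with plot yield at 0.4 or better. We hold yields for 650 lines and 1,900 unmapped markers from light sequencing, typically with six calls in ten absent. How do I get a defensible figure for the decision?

The usual first move is to check recovery of masked genotypes, see almost none, and estimate accuracy from mean-filled data. That could make you reject a scheme that pays. Mean filling weakens the relationships behind prediction, and alternatives tend to help most in very incomplete data, even when recovery R² is near zero.

Admit markers up to about 70% missing and build a mean-filled baseline. From it, make a random forest version without using yields. Proceeding from the best-covered marker to the worst, fit 100 regression trees to observed calls using the other markers, and insert continuous predictions. Repeat until sum((new − old)²)/sum(new²) first climbs, keeping the prior matrix, or until ten passes are done.

Evaluate both versions by ridge regression on matching, repeated folds. Choose by yield correlation, and compare that figure and its spread with 0.4. Use within-subpopulation values if that is where you select, since pooled ones can overpromise. Budget for no improvement until you have measured it, because gains vary among populations and can be nil.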